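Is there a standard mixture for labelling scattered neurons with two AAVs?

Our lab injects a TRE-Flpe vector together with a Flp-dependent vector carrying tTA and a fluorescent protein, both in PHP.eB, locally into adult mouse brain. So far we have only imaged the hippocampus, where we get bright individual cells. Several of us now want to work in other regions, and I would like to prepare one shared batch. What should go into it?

Best answer: Prepare a separate mixture for each cell type. An infected neuron lights up only if leaky expression from the Flpe driver recombines the second vector, the amplifier, and starts tTA feedback. That depends on genome copies, promoter activity and TRE leakiness, all of which differ between neurons.

Start at a driver:amplifier ratio of 1:10,000 to 1:1,000 for CA1, about 1:300 for cortex and about 1:30 for Purkinje cells. A shared hippocampal batch would leave your cerebellar colleagues 30 to 300 times short of driver. The ratio is (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume).

Hold amplifier stock at about 60% of every mixture, because switching on drops nonlinearly as genomes per cell fall. Add a constitutive marker of another colour and test driver levels on both sides of each starting value, especially the thinly supported Purkinje one. For unfamiliar cells, cover several orders of magnitude, including driver-rich mixtures.

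Look after three weeks. Plenty of marker with little labelling calls for more driver, while faint marker suggests poor delivery or tropism.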